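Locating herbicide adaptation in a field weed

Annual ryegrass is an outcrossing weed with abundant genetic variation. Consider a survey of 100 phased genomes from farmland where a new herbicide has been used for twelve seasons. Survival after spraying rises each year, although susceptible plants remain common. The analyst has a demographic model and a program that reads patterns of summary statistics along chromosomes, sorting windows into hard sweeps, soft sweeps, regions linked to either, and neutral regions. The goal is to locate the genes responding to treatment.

The persistence of susceptible plants suggests that the favored alleles have not fixed. This matters because the usual five classes are learned from completed sweeps. An unfinished hard sweep retains diversity and might be expected to pass as soft, but it rarely does. It is usually labeled linked, even at the exact center of the window, plausibly because its mixture of one frequent haplotype and many others resembles a completed sweep's flank. The selected gene is then dismissed as a bystander.

The essential remedy is to give unfinished sweeps their own labels.

1. Add partial hard, partial soft and their two linked classes. Simulate about 2,000 examples of each of the nine classes under the weed's inferred history.
2. Divide regions into 11 subwindows. Place selection in the sixth, or in a randomly chosen other subwindow for linked examples.
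3. Sample final frequencies of partial sweeps uniformly between 0.20 and 0.99. Let soft sweeps begin at frequencies up to 0.20.
4. Impose the survey's missing-site masks and estimated rate of ancestral-allele misassignment.
5. Calculate diversity, frequency-spectrum and linkage statistics, supplemented by summaries of the haplotype scores iHS and SAFE, which require phasing.
6. Normalize every statistic across subwindows, arrange related statistics in neighboring rows, and fit a convolutional network.

Roughly three quarters of partial hard sweeps may then be recognized, while accuracy on the original classes changes little. Partial soft sweeps are harder, and about half may be misclassified.

These expectations rest on simulations of single, highly diverse mosquito populations, and other laboratories' findings are mixed. Verify them for ryegrass by comparing five-class and nine-class confusion matrices on held-out simulations, without merging sweep types or positions. Some confusion with adjacent windows will persist, and very low diversity reduces accuracy. In field samples, balancing selection or introgression can also generate partial-sweep calls.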